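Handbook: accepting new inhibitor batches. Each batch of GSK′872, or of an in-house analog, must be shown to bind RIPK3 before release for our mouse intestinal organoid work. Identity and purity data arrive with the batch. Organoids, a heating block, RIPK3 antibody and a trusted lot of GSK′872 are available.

Heating treated cells and blotting is the customary binding check, but it could reject good batches. Even active GSK′872 leaves endogenous RIPK3 curves matching vehicle in the few cell types examined, so do not assume organoids differ.

1. Use recombinant mouse RIPK3 kinase domain, because it responds to GSK′872.
2. Compare SYPRO Orange melts with vehicle and 30 µM of each lot, since stabilization demonstrates binding.
3. Confirm inhibition by ADP detection, including 1 µM trusted GSK′872. Reject batches only when this lot responds, since otherwise the assay may be at fault.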